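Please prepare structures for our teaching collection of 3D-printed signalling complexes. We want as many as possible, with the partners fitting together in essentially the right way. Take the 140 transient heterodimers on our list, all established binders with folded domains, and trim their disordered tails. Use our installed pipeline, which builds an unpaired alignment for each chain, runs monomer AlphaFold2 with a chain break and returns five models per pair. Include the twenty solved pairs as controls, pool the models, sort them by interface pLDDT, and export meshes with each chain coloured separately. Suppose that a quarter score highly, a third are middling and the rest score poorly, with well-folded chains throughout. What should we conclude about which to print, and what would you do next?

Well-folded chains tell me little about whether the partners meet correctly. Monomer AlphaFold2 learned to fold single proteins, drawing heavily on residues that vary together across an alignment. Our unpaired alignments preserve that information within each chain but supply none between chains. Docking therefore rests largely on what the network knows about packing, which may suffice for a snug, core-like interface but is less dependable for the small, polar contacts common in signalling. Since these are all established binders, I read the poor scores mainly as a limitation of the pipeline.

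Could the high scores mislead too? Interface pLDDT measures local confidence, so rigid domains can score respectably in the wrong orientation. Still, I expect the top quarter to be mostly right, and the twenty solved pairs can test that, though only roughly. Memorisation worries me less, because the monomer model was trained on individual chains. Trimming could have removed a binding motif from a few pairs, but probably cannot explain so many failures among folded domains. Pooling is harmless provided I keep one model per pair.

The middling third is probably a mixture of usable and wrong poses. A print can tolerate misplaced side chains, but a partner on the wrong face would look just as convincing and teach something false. What could tell those two kinds apart, other than the network's opinion of its own work? We have the coordinates, so I can assess how well the surfaces actually pack. Reasoning suggests trying that but cannot say whether it will help. It has taken experimental testing, so far limited, to suggest that, for monomer AlphaFold2 models of transient pairs, interface energy often recognises approximately correct fits that interface pLDDT leaves among the failures. Not every lab finds this advantage.

My next step would be a constrained Rosetta relaxation of all the models, so that small clashes do not dominate, followed by InterfaceAnalyzer scoring. I would compare the energy and pLDDT rankings against the known arrangements of our twenty controls, and use them to adjust a starting cutoff of roughly −16 Rosetta units. Provided energy holds up in that small test, each pair's best model that passes goes to the printer, labelled as a prediction, even if its confidence is middling. The other pairs remain unresolved.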